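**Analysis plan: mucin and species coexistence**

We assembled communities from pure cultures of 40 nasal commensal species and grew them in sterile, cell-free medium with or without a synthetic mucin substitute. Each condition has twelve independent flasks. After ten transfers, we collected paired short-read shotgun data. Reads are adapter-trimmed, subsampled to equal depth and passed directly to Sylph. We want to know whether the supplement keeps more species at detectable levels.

The usual approach is to compare Sylph species counts directly, which can mislead when host-rich reads have undergone host removal. There, very-sensitive-local, unpaired Bowtie2 filtering can lower richness by around two-thirds while composition looks stable.

These flasks contain only cultured bacteria, and their reads never pass through a host filter, so that cause is absent. We will therefore profile once, using the same database and settings throughout. We will count species per flask and report the difference between condition means with a 95% confidence interval. No comparison of filters is needed.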